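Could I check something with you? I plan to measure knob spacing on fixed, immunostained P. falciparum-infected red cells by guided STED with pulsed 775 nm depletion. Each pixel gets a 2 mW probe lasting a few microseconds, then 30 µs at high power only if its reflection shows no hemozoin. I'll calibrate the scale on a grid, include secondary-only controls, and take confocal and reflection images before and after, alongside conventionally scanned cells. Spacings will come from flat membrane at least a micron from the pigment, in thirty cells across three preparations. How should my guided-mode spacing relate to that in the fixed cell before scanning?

Let's start with what could move the knobs. They sit on a crosslinked membrane skeleton, so changing their spacing takes real damage. The obvious source is hemozoin, which absorbs at 775 nm and can heat enough under full depletion power to wreck the cell. The rest of the cell absorbs weakly there, so withholding high power over the pigment removes the main hazard.

We should ask whether the pigment still gets too much light. If a crystal absorbs, very roughly, one percent of the 2 mW probe, we get 20 µW and average local warming of order ten degrees, lasting microseconds. That is unlikely to rearrange fixed membrane a micron away. The depletion doughnut does extend a few hundred nanometres beyond its pixel, but probing with that same beam detects pigment as the ring approaches it. Missed crystals could still cause damage, though deformation reaching your measurement area should generally show in the before and after images.

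We might also wonder whether the probe protects simply by providing a cooling pause. Heat leaves a submicron crystal in roughly a microsecond or less, so it would cool, but it would reheat just as quickly during the next 30 µs exposure. The pause would barely change its peak temperature under full power. In any case, the reason for the protection would not alter the spacing in a preserved cell.

So we expect the guided-mode spacing to match that in the fixed cell before scanning, within localisation and calibration error, for knobs that STED resolves. Your flat regions limit foreshortening, and the grid sets the scale. Conventionally scanned cells may show disruption around the pigment, while guided cells should keep their geometry, with some bleaching and gaps in the STED image where high power was withheld.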